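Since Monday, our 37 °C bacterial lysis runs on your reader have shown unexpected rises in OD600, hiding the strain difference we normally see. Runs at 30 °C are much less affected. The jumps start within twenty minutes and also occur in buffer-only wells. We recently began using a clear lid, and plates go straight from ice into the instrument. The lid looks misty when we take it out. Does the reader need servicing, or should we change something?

This is almost certainly condensation on the lid, so the reader is unlikely to need servicing. Droplets scatter light and register as extra OD, which explains the rises in buffer-only wells. A cold plate and lid warm unevenly, and fogging is worse at 37 °C than at 30 °C.

Keep the lid off the ice and warm it to 37 °C in a dry incubator. Preheat the reader, plate and buffer too, then resuspend the cold cell pellets in warm buffer just before reading. This avoids losing the early part of lysis while a loaded plate warms up, but keep the timing the same for every strain. If your model can heat the top of the chamber separately, set it 1 to 2 °C above the bottom.

To confirm the cause, run buffer-only plates for 40 minutes, one handled as you do now and one fully prewarmed. When the cold plate's readings jump, swap in a warm, dry lid and reread. An immediate drop points to lid fog. If some wells stay high, look for moisture under the plate or bubbles, which form as cold buffer warms. Prewarming helps with both, and reverse pipetting reduces bubbles if your buffer contains detergent.

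Should the lid still mist, coat its inside with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry completely, since stray detergent can promote lysis. You can also go back to running without a lid for assays of an hour or two, using 200 µL per well and filling the outer wells with water to limit evaporation effects.

Repeat the affected runs, including the important ones at 30 °C, because fog varies between wells and blank subtraction won't reliably correct it. Contact us about servicing if a dry, empty, unlidded plate also gives jumping readings at 37 °C, and send the raw data and temperature log.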